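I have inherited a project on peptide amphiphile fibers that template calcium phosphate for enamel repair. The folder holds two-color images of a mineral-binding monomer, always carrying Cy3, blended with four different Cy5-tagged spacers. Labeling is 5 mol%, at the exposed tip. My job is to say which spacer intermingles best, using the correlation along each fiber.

Which monomer wears which dye can change the mean and distribution of these correlations, even with sparse labels remote from the β-sheet. Whether this family is sensitive is unknown, so I'll image reversed labels as well, without pooling. If reversal reorders the spacers or rivals their differences, imaging cannot rank them. My ranking will come from two unlabeled measurements agreeing. Mixing should pull plateau circular dichroism away from the composition-weighted average of the pure signals, and bring the partners' hydrogen/deuterium exchange kinetics, followed separately by mass spectrometry, closer together.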